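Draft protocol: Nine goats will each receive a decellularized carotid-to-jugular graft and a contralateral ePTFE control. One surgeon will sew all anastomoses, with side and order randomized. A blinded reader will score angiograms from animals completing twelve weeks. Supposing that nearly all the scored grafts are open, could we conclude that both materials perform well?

Comments: Surgical bias is adequately handled by one operator and randomization. However, being scored requires survival, and the treatment touches both channels of a system needed for survival. Wherever that happens, the worst failures can remove themselves from the data.

Here, goats with stenosis in both jugulars may never reach angiography, so patency would be overstated.

Either material can narrow its outflow, and bilateral narrowing can cause brain edema and loss of the goat within about four weeks. Reports are mixed, so look for it directly before drawing that conclusion.

1. Prefer one graft per goat, keeping the other jugular intact, and recalculate group sizes.
2. Image both veins weekly. Refer bilateral narrowing promptly to the veterinarian as a neurological risk, even with open grafts.
3. After any early death, examine the brain and section the venous anastomoses and outflow veins.
4. Recalculate patency with every implanted graft included, and report it beside the survivors' figure.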